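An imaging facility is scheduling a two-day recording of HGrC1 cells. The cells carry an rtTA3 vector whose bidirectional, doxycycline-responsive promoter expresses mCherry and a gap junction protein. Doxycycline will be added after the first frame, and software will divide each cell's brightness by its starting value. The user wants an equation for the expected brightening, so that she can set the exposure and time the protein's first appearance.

A quick prediction of 10-100-fold brightening would get the first frame wrong, because these cells should already be red.

Let b be basal production, R the production driven by rtTA3, and k the rate of protein loss. Steady brightness is proportional to production divided by k. An ordinary host thus goes from b/k to (b + R)/k, a large ratio because b is small.

HGrC1, however, retains tTA from its Tet-Off immortalization. This activator binds the same operators when doxycycline is absent, contributing production T. The drug removes T as it adds R. If k stays constant:

Fold change = (b + R)/(b + T).

With two strong activators, this approaches R/T, which is near one if their strengths are similar. Tetracycline-free serum preserves T. Continuous expression has been reported in this line, whereas the flat trace is a prediction to test as follows.

1. Establish which terms apply by listing the line's introduced regulators and the promoters of its immortalizing genes.
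2. Isolate T by giving parental cells a Tet-responsive reporter without rtTA. Look for strong signal that doxycycline suppresses. Use parental cells for any tTA PCR too, as primers may also recognize rtTA.
3. Image the full construct with and without drug at 0, 24 and 48 hours. Keep background-subtracted intensities, since dividing by the first frame hides T. Confirm by RT-qPCR, using ΔCt = transgene Ct − reference Ct and induction = 2^(untreated ΔCt − treated ΔCt). Flat, abundant expression suggests an active promoter, while flat, scarce expression suggests failed delivery or activation.
4. Measure parental growth under doxycycline, which could shut off tTA-driven immortalizing genes.
5. If T is large, film onset using cumate control, transient transfection or a tTA-free host. Use the existing construct for sustained expression, comparing several clones with identically selected mCherry-only controls.

Label the first frame uninduced only if its signal is a small fraction of the treated signal.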